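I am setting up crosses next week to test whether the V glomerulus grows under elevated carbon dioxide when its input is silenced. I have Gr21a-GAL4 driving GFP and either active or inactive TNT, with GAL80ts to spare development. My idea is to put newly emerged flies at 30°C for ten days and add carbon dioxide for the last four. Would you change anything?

Yes, I would change the shift. Even adult-onset TNT can damage axons, and your plan combines the most susceptible age with heavy expression. Injury could mask growth while leaving inactive controls unaffected. Let flies reared at 17°C age there for about eight days. Then use just four days at 27.5°C, giving carbon dioxide or air concurrently to both genotypes. These settings have limited support, so check axons blind for beading or breakage and confirm that projection neurons stop responding. Use the least induction that achieves that block.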